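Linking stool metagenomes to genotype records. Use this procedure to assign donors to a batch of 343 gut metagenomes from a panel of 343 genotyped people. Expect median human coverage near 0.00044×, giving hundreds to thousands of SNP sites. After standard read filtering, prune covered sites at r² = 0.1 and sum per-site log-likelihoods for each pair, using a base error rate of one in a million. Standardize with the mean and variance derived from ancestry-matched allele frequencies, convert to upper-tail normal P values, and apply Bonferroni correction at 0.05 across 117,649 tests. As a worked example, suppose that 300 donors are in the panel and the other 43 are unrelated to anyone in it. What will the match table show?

I'll start with the threshold. Dividing 0.05 by 117,649 gives about 4.2 × 10⁻⁷, or a z score near 4.9. That is far into the tail, so I should ask whether unrelated pairs exceed it more often than a normal distribution predicts.

Nearly every covered site has one read. It scores about zero if the candidate is homozygous for that allele, −0.7 if heterozygous, and −13.8 if the candidate lacks it. The total is thus essentially a count of incompatible sites, summed over hundreds or thousands of nearly independent, bounded terms. At common SNPs, occasional large penalties tend to lengthen the lower tail, making my upper-tail test slightly conservative. Chance sharing of rare alleles pushes the other way, but a few such sites cannot dominate this sum. Pruning and ancestry matching address the main sources of extra spread. I would need roughly twentyfold tail inflation to expect even one false match, and I see no reason for that here.

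The assumed error rate is optimistic, so could true donors be penalized out of significance? With a realistic rate near one in a thousand, a donor would have about one incompatible site or fewer per thousand. A stranger would have roughly 150–200 per thousand common SNPs. That hardly dents the separation. I estimate a true donor's z at roughly 9 with 300 such sites and 16 with 1,000, falling to the threshold only around 100 sites.

I therefore expect close to 300 significant pairs, each linking a metagenome to its correct donor, with any misses concentrated among samples with the fewest human reads. The 43 outside samples should remain unmatched, as should the 43 panel members who contributed no sample. The expected number of false matches across the table is around 0.05 or less, so most likely there will be none.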